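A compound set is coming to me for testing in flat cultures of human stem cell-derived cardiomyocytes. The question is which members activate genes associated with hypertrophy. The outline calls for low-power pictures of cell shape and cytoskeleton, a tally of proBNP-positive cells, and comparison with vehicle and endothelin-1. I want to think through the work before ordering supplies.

The negatives will need the most care. A reproducible image change earns follow-up, but an unchanged image can conceal a rise of about two- to fivefold in NPPA or NPPB. Endothelin-1 is strong enough to show up regardless. I therefore need qPCR reagents for both genes, as some compounds move only one.

Why would the pictures fail? Perhaps flat, structurally immature cells cannot change shape much, though that leaves the proBNP misses unexplained. Perhaps the imaging is simply too coarse and noisy. The cause is unsettled, and my action is the same under either account. The misses themselves are known for protein kinase C modulators in one line on gelatin at 10x, so I will check for them under my conditions.

I will begin with sister wells given vehicle, 100 nM endothelin-1 or 10 nM bryostatin-1, comparing imaging with 24-hour qPCR over about four differentiations. I will not judge stimulation by cell area, which even endothelin-1 can leave unchanged. If qPCR fails to see either treatment, I will troubleshoot cells and reagents. If it alone sees bryostatin-1, imaging gets no role in triage. If an imaging readout consistently sees both, it can order my queue, though it might still overlook weaker or different activity. None of these outcomes will tell me the cause.

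For the compounds, I will put about 500,000 cells in each well of 12-well plates, since I cannot assume smaller wells will do. After 24 hours of treatment with the same controls, I will extract RNA and measure NPPA and NPPB relative to ACTB and 18S. I will calculate log fold changes against each differentiation's own vehicle, build confidence intervals across differentiations, and convert back to fold changes.

My starting threshold has not been validated, and I will say so in the report. I will list a compound as inactive only when both upper limits are below 1.5-fold, and repeat the ambiguous ones.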